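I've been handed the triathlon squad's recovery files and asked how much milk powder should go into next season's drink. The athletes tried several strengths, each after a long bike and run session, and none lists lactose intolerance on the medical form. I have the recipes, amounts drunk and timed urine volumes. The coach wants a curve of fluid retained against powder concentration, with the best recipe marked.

Most people would fit intake minus urine and pick the peak. But stronger milk can be malabsorbed after hard training, whatever the medical forms say, so uncounted stool water could push my optimum too high.

I need sessions with stools weighed at every strength. Then I'll fit water consumed minus urine, stool water, sweat and respiratory losses, trying stool water at 75–90% of stool mass. If the best recipe shifts, it's unresolved. The evidence is too thin for a borrowed correction, so today's curve is only an upper bound.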